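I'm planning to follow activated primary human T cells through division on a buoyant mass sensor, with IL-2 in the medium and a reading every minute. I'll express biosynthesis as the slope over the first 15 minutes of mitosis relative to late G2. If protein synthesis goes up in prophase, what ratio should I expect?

Accepted answer: Your readout responds to any material gained, and such readouts overcount the component of interest when a contribution is missing from the reference. Think of weighing a nanotube's polyamine coat by burning it away. Coated tubes probably burn at temperatures that bare ones survive, so the coat looks too heavy even after blank subtraction.

Your G2 reference lacks mitotic swelling. In mouse lymphoblasts, swelling can lift the ratio above one, possibly by bringing in ions. I'd suspect an upward bias in your cells too, but I can't give a number, since some cell types show no rise.

Even with increased protein synthesis, any excess could come from swelling. Run vehicle alongside EIPA to inhibit it, beginning with 10 µM, maintained from one to four hours before mitosis. Confirm that swelling is suppressed and G2 growth intact, and check with ten-minute O-propargyl-puromycin pulses that translation is unaffected. If those checks pass and swelling is responsible, the treated ratio should fall towards one.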